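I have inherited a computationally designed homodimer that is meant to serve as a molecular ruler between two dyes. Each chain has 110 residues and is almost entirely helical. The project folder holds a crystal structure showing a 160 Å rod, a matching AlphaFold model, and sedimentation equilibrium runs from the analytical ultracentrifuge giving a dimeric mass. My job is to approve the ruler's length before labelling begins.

What here tells me the length in buffer? Sedimentation equilibrium reports mass regardless of shape, so a pair of hairpins would pass too. The overlay cannot settle it either, because competing helical arrangements differ little in energy, and the lattice and the predictor could have landed on the same one.

I need small-angle X-ray scattering directly off a size-exclusion column. Beforehand, I will confirm that the mass holds over a factor of ten in concentration, for both the working construct and the crystallised one if they differ.

The distance distribution should end near 165 Å if the helices are continuous, at 1.5 Å per residue. An endpoint near 80 Å would suggest they double back. For thickness, I will fit the intensity I at scattering vector q to ln[qI(q)] = constant − q²Rc²/2, staying in the linear range with qRc below roughly 1.3. I expect a cross-sectional radius of 8–9 Å for two helices and 10–14 Å for four.

I will approve the ruler only if length, thickness and a whole-curve fit of the complete model all agree.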